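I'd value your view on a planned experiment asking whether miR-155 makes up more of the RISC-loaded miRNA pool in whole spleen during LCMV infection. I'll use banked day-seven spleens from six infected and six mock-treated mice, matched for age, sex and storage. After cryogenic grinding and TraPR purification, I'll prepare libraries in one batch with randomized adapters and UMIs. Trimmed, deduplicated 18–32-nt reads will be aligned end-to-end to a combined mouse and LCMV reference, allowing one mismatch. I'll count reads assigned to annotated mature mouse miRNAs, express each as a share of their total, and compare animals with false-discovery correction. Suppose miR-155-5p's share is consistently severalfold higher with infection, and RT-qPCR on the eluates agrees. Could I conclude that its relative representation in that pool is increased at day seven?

Your claim concerns a share of the loaded miRNA pool in whole spleen, so I am looking for anything that could shift that share artificially in infected samples. Freezing and grinding rupture cells and release nucleases, but cryogenic handling limits damage, Argonaute protects its guides, and storage is matched. Loaded guides also exchange slowly, making substantial reshuffling in the lysate unlikely.

TraPR resin retains free RNA while Argonaute complexes pass through. It might also hold back some complexes tethered to long target RNAs, and RT-qPCR on the same eluates would inherit that bias. Still, I see no particular reason for it to create a consistent, severalfold preference for miR-155 in infected animals. Ligases have sequence preferences and PCR amplifies unevenly, but randomized adapters and UMIs reduce those effects, and the same sequence is being compared between groups. Agreement from RT-qPCR makes a library artefact less likely still.

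Could viral RNA or fragments from damaged tissue distort the denominator? The combined reference lets viral reads align to their own source, and only annotated mature mouse miRNAs enter the total. End-to-end alignment with one mismatch could discard some tailed variants, but infection would have to alter tailing drastically to explain the whole effect. Confusion among close family members is also a small concern for miR-155-5p.

By day seven, the spleen contains many more activated lymphocytes, so changing cell composition could drive the increase. Declines in other abundant miRNAs could contribute as well. Both would be real changes in the pool you specified. They would matter for a claim about copies per cell, loading efficiency or target repression, but your wording asserts none of those.

I would go ahead as planned. Given the results you describe, I would be confident concluding that miR-155-5p has increased relative representation in the RISC-loaded miRNA pool of whole spleen at day seven, with little risk that sample handling or read processing produced the difference.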